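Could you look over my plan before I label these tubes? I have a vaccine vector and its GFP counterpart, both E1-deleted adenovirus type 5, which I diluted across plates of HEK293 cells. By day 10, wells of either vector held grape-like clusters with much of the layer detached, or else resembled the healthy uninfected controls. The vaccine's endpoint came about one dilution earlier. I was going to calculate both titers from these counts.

Go ahead as planned. HEK293 counts can mislead with LaSota Newcastle disease vectors, where the vaccine may barely alter the cells although its GFP counterpart reads well. Those are better scored on Vero in VP-SFM.

Yours are E1-deleted adenoviruses. HEK293 supplies the E1 they need, which Vero lacks, and both vectors gave unmistakable damage. Tally the positive fraction at each dilution, apply your standard TCID50 formula, and divide by the inoculum volume in mL. Label the vaccine with its lower titer, since nothing suggests that you missed infected wells.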